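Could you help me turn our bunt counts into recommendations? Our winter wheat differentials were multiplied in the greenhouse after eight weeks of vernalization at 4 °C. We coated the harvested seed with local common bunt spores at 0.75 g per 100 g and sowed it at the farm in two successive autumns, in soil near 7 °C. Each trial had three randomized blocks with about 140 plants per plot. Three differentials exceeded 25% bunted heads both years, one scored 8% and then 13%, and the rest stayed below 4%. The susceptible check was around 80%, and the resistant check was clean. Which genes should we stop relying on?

The usual approach is to reject genes whose lines exceed 10% bunted heads, and its flaw is that the cutoff does not carry over to inoculated seedlings given long, constant cold and then grown indoors. Those conditions can make useful resistance look defeated. In your case, the cold room and greenhouse served only to produce seed. The inoculated generation grew at the farm, so you can use the ordinary rule.

1. Confirm that every head with at least one bunted spikelet was counted as bunted. Leaving out partly diseased heads would make lines look more resistant than they are.

2. Work out 100 × bunted heads / total heads for each plot. Average the blocks for each line, keeping the years separate, and look over the plot values for recording errors.

3. Review the checks for each year. Passes would be doubtful if the susceptible check fell below about 50%. Yours shows ample infection, and the resistant check behaved properly.

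4. Declare the genes in the three high-scoring differentials overcome. They were far above 10% in two field seasons, so stop relying on them against this bunt population.

5. Retain the genes whose lines stayed below 4%. They passed twice under strong disease pressure and are good candidates to combine in breeding.

6. Leave the line that scored 8% and 13% undecided. Sow it outside again next autumn with both checks, the same spore source and dose, and the same plot layout, in soil at 5–10 °C. An indoor retest would not settle it, because a higher score could reflect either virulence or the changed environment.

7. Give the site, years and spore origin with your recommendations. A pooled sample can hide rare virulent races, and your results do not cover dwarf bunt or other regions.

You can issue every verdict now except the one for the borderline line.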